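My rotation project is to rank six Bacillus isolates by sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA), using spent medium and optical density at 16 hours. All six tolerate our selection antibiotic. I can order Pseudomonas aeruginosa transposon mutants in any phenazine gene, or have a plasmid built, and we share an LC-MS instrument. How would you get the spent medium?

Before ordering the phzS mutant, notice what you would be assuming: that a cell unable to use a compound must release it in quantity. A broken step tells you what won't be made downstream, but says much less about what ends up in the broth.

PhzS consumes 5MPCA, yet mutants lacking it can leave no substantial amount after a night in LB. The explanation is unknown, and reports from different groups conflict, so treat this as a possibility to check. If it happens, your isolates will either all seem insensitive or be ranked by their response to unrelated Pseudomonas products.

Have the plasmid built. It should constitutively express phzA-G, phzM and a phzS frameshifted at nucleotide 998, which leaves most of that gene intact. Sequence it, transform E. coli K-12, and grow shaken overnight cultures in LB at 30 °C, keeping the antibiotic to protect yield. Filter the supernatant, mix a sample 1:1 with methanol, and confirm m/z 239.0815 within 10 ppm.

Just before the assay, add dithiothreitol to 5 mM to raise activity, having checked that each isolate tolerates it alone. Then run well-aerated twofold dilutions, starting undiluted, against empty-vector filtrate with matching antibiotic and dithiothreitol.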